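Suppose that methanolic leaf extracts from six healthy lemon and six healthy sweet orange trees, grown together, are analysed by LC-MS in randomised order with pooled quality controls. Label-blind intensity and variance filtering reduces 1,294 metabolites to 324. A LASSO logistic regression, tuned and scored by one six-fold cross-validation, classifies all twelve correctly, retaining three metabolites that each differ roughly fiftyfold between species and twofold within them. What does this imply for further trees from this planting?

My first thought is that 324 variables and twelve trees leave plenty of room to fit noise. A random metabolite puts all six lemons above or below all six oranges with probability 2/924, so I would expect roughly 0.7 perfect separators by chance. Tuning and scoring on the same folds also flatters the accuracy. Twelve out of twelve would not persuade me by itself.

But chance separators usually have narrow gaps, so I need to compare the sizes. Fiftyfold is about 5.6 doublings, against about one doubling within a species. Even if I treat that whole doubling as a standard deviation, I get a t statistic near ten. With roughly lognormal variation, that has a probability of a few in a million per metabolite, and well under 1% across all 1,294. A new tree would have to stray about sevenfold from its species' typical value just to reach the midpoint.

Could the measurement create such a gap? Randomised injections keep drift from tracking species, the pooled controls would reveal drift of that size, and the filtering never saw the labels. Large differences in flavonoids and coumarins are also quite ordinary between citrus species.

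I therefore expect these three metabolites to classify further healthy trees from this planting correctly, with few if any errors, given comparable leaves and the same method. LASSO might choose a different trio next time, because many compounds probably distinguish the species, but this trio should still work.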